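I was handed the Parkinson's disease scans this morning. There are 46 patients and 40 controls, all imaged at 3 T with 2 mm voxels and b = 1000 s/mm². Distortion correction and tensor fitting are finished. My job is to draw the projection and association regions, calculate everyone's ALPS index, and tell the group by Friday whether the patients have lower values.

My instinct is to pick the bluest and greenest voxels, but colour only tells me which direction wins. Some left–right fibres could be running through those voxels with hardly any change in FA. They would raise Dxx, which is the whole numerator of (Dxx,proj + Dxx,assoc)/(Dyy,proj + Dzz,assoc). If controls have more of them, I could mistake anatomy for a perivascular difference.

I need a map that exposes them. I will compute λ2/λ3, the middle eigenvalue over the smallest, and black out values above 1.8 on a copy of the colour map. Since that number is empirical, I will check on pilot scans that known crossings go dark and coherent tracts remain, then freeze it.

With diagnoses hidden, I will put a 2 × 2 voxel region in each band on both sides at the ventricle bodies, avoiding black voxels and lesions.

I will also report an independent placement on the ordinary map. Masked values should be lower, though partly by construction, so a drop will not prove that I have measured glymphatic function.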